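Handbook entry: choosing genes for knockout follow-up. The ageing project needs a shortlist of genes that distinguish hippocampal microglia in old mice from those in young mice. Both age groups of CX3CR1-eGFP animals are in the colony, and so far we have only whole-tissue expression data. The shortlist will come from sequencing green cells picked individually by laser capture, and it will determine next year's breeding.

A reliable shortlist requires recognizable cells and intact RNA.

1. Omit fixative, because it costs RNA and bright eGFP can stay visible without it.
2. Perfuse 20 ml of PBS followed by 20 ml of 20% sucrose in PBS, then refrigerate the brain overnight in 30% sucrose in PBS. Directly frozen tissue fluoresces poorly, whereas these cells remain recognizable after ethanol and xylene.
3. Freeze in isopentane at −40 °C to preserve the tissue.
4. Before committing aged animals, check one dried slide for visible cells and RNA integrity above 8, since validation is limited.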